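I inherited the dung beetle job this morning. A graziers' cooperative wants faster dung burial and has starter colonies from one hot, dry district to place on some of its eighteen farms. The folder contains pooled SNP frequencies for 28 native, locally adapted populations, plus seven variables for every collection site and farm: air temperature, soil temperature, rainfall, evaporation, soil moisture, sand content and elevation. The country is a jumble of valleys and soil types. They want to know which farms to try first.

Correlated variables carry much of the same information, and 28 populations can't tell me reliably which one deserves credit for an allele frequency pattern. If I put all seven into one latent factor mixed model, the coefficients will be noisy, and the resulting genomic offset might rank farms worse than environmental distance alone. Fitting them individually counts shared effects more than once, but I expect that to hurt less. Heat and moisture probably drive adaptation here, and both were measured, so separate fits suit this job.

First I'll standardize the collection site variables and apply those same means and standard deviations to the farms. I'll choose K from a genetic PCA and keep all L SNPs that pass quality and frequency filters. Selecting outliers wouldn't reliably help.

Then, with frequencies in Y and environments in X, I'll loop over k in LEA:

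`lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`

The seven vectors become the columns of B. Each farm gets a vector d of differences from the source and a geometric offset of dᵀBᵀBd/L. I need the whole matrix product, since summing seven individual offsets would discard the off-diagonal terms. The lowest scores go first.

If my variables turn out to be merely tightly correlated proxies, this approach is unproven. My fallback is a joint fit of the environmental principal components covering about 95% of variance, with farms projected onto them. Truncating could lose causal information, but keeping every component just recreates the original joint fit.

The case for separate fits rests on simulations, so I'll compare my ranking with that fallback and with squared Euclidean distance, then repeat with each population left out. I'll report disagreements as uncertainty.

It helps that the source is environmentally extreme, as central sources are harder to predict. Still, I can offer only an ordering, with no probabilities and no allowance for inbreeding depression. Large releases might establish almost anywhere, with offset showing up mainly in growth.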